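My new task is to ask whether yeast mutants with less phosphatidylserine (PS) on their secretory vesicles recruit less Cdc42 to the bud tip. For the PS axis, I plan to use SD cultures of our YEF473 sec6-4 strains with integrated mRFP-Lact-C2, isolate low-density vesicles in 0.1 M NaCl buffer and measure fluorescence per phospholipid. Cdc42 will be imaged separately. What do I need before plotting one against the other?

I should grow the cells in YPDA, provided they survive the 2 h at 37°C, and include PS-free cho1Δ vesicles for any medium I use. In SD, those vesicles give about two parts of signal for every three from the parent, four to five times their background in rich medium. On a raw axis, I could conclude that Cdc42 responds to a modest PS decrease when exposed PS had actually vanished. I will mark the cho1Δ level on the plot and interpret the relationship only if parent replicates sit clearly above it.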